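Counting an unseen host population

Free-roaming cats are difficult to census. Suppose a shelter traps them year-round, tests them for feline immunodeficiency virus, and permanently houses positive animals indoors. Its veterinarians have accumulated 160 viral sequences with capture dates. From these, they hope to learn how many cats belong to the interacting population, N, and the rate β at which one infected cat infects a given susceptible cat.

Two methods should share this task. BEAST2's birth-death SIR model is the stronger for removal and sampling rates. However, version 2.1.3 with default priors tends to inflate N roughly fivefold and shrink β roughly tenfold, despite convergence. Approximate Bayesian computation with a tree-shape kernel generally recovers these two better.

Begin with a bifurcating maximum-likelihood tree, rooted and scaled by capture dates. Each parameter proposal generates ten simulated trees, randomly pruned to matching size. All trees are ladderized and scaled to unit mean branch length.

The kernel K totals Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) across internal node pairs from two trees, d² being the summed squared differences in child branch lengths. Tips and differing child configurations contribute nothing. A proposal's score k averages K(A,B)/√[K(A,A)K(B,B)].

Under uniform priors, symmetric moves are accepted with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t), for steps t up to 10,000.

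This advice rests largely on idealized simulations, and laboratories disagree. Measure each method's error on alignments simulated to resemble yours.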